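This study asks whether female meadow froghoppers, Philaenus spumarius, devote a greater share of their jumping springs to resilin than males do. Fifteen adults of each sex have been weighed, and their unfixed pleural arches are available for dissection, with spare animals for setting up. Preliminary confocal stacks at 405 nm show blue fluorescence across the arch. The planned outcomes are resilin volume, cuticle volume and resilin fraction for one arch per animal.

Resilin will be defined by Acridine Orange staining. Blue autofluorescence cannot define it adequately, because chitinous cuticle also emits blue at 405 nm, a wavelength that probably excites resilin poorly. Counting blue voxels would tend to overstate resilin by an unknown amount.

1. We will remove muscle with hyaluronidase and trypsin at 0.5 mg/ml for five hours at 37°C, sonicating near the end. Proteinase K and collagenase will be avoided because they digest resilin.

2. Each unstained arch will be photographed under wide-field ultraviolet (excitation 352–402 nm, emission 414–477 nm).

3. Arches will be stained overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Calcofluor White will be left out because its emission overlaps resilin autofluorescence.

4. Specimens will be dehydrated in ethanol and mounted in methyl salicylate, once a spare has confirmed that the stain persists.

5. The resilin channel will use 488 nm excitation and 520–580 nm detection. The cuticle channel will use 405 nm excitation and 410–465 nm detection. An unstained spare will guide the detector offset needed to suppress the weaker cuticle signal at 488 nm.

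6. Stacks will be acquired in 2 µm steps with a 10×/0.45 air objective. Spacing will be multiplied by 1.54, giving about 3.08 µm, since uncorrected volumes would be roughly a third too low.

7. We will segment resilin from the dye channel first and classify the remaining blue material as cuticle. Volume will equal voxel count × pixel area × corrected spacing. Resilin fraction will equal resilin volume divided by the sum of both volumes.

8. The difference between sexes will be reported with a confidence interval and recalculated at higher and lower thresholds.

The dye is not chemically specific, and support for it rests on visual agreement with established markers. Every mask will therefore be checked against its ultraviolet photograph. We expect a large region and a smaller ovoid one, divided by thin cuticle. To examine buried layers, spare arches in 8% agarose will be cut into 300 µm vibratome sections at the slowest advance and mounted in 50% glycerol with 50 mM Tris, pH 8.4.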